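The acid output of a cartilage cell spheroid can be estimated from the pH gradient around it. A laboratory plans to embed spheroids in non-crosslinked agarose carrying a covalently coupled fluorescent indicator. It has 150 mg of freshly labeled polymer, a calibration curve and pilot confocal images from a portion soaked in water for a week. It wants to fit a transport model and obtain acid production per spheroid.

The usual approach converts brightness directly to pH once the washes are clean, but this assumes that all remaining indicator is anchored. After days or weeks in water, tens of percent may be free. That dye can redistribute or affect cells, and any error in the gradient passes into the production rate.

To derive a test, write the signal in a uniform, cell-free gel as Ipre = B + M, the sum of bound and mobile contributions. A brief bleach leaves a fraction q of both, so I₀ = q(B + M). Diffusion replenishes only the mobile part, and the intensity approaches qB + M. The spot therefore loses (1 − q)(B + M) and regains (1 − q)M. Consequently,

R(t) = [I(t) − I₀]/[Ipre − I₀]

levels off at M/(B + M), the mobile fraction. This is fluorescence recovery after photobleaching. A wash reports only what escaped, so it cannot supply this number.

Driving M toward zero is best done by dissolving the network and recovering the polymer with its attached dye.

1. Using solvent-resistant filters and excluding light, drain the 150 mg batch and rinse with 100 mL water, 150 mL acetone and 5 mL DMSO.
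2. Dissolve fully in 20 mL DMSO for about 90 minutes, then add acetone until dense solid stops forming.
3. Filter, rinse with 100 mL acetone and steep overnight in another 200 mL.
4. Filter, rinse with 50 mL water and then 100 mL acetone, and air-dry for two days. Keep sealed at 4 °C.
5. Recast at 1.5% from boiling water and submerge. Record a confocal baseline about 100 µm above the glass, then bleach several 10 µm spots, following each for 500 seconds and one for 1–2 hours.
6. Require a plateau indistinguishable from zero, alongside recovery in a water-washed control. Otherwise, repeat the purification.

Support for the recipe is limited to a few measurements, so always run this test. Then recalibrate, embed the spheroids and fit the model to new images.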